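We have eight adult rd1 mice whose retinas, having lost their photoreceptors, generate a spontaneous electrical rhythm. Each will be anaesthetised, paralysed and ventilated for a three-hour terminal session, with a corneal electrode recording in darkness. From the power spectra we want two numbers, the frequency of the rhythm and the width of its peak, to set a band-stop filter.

The corneal rhythm comes from coupled bipolar and AII amacrine cells, whose timing depends on potassium conductances and inhibition. Anaesthetics reach these cells, so the spectrum describes retina plus drug. NMDA blockade spares the isolated retina's rhythm, which points to ketamine. Therefore use ketamine/xylazine, with scheduled top-ups and heart-rate monitoring. Even under paralysis and ventilation, expect 10-15 Hz, consistent with isolated retina, and a width near 5 Hz. Urethane, though convenient, gives 7-8 Hz and roughly 1 Hz, misplacing both filter settings. Evidence is limited and excludes awake animals, so keep the filter tunable.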